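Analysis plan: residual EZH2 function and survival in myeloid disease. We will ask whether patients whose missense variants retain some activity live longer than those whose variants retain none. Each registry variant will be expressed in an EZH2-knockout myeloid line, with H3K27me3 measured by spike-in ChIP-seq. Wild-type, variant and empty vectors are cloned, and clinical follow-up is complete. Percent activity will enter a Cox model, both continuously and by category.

Unrescued knockouts can retain more H3K27me3 than cells expressing inactive EZH2, apparently because EZH1 accumulates until an assembling EZH2 protein replaces it. We will therefore also clone catalytically dead Y731F, verifying isoform numbering, and define 0% by that rescue.

This decision affects which patients count as having residual function. Were empty vector a fifth of the way from dead to wild type, using it as zero would put carriers of a 20%-active variant in the no-activity category.

All arms will be prepared in parallel at matched, near-endogenous expression. With S denoting normalized signal across prespecified regions, each replicate yields:

Activity = 100 × (S_variant − S_dead)/(S_WT − S_dead).

Replicate means will enter the survival model only after blots and co-immunoprecipitation confirm expression, assembly and similar EZH1 levels across rescues. Variants failing these checks will be flagged and compared with empty vector. Wild-type rescue must resemble a control-guide arm.

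Because the baseline gap has no established general size, we will measure it by scoring empty vector separately before linking any clinical outcomes.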